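Near its ceiling, an output barely responds to changes in the activity behind it.

Inhibitors of bacterial protein secretion can be sought with a reporter gene that dims when secretion stops. Compounds that only halve secretion can leave it bright, probably because the feedback that dims it requires a strong block.

Likewise, immunising mice with a protein densely coated in a chemical tag lets tag-specific B cells dominate almost completely. Deleting a gene that restrains dominance then changes little, although sparser coating reveals its effect. Both assays report a real change as nothing.

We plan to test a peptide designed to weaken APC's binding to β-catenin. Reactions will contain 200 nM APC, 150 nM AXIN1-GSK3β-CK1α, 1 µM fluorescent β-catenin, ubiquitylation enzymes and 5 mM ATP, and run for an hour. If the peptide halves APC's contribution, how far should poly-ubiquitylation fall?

Here too, a strong drive leaves little room for change. Concentrated kinase corresponds to the dense coating, and the peptide to the modest secretion inhibitor. If half the substrate is converted without APC, halving APC's contribution lowers the signal by a quarter at most. Expect a small dip, easily mistaken for a failed peptide.

Because fully active AXIN1-kinase complex masks APC's effect, partially inhibit GSK3 in every tube. In this system, doing so happens to slow the unassisted reaction more, raising APC stimulation to about sixfold. Start with 5 µM CHIR-99021, added before the 5 mM ATP, and stop at 30 minutes. Run peptide and vehicle, each with and without APC. This dose does not switch the reaction off, so use kinase-dead GSK3β as the negative control.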